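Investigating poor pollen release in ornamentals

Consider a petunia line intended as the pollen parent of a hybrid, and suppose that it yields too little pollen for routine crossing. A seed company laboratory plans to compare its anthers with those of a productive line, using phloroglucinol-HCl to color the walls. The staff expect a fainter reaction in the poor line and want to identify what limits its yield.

The red of the phloroglucinol reaction comes mainly from coniferaldehyde residues, so a faint reaction can reflect a change in either the amount or the makeup of lignin. It does not establish that a wall has failed mechanically. The known illustration is Arabidopsis cand1-3, whose anthers scarcely stain, retain roughly normal lignin autofluorescence and open normally. Pollen is scarce because most of it aborts. Whether a petunia behaves this way must be determined directly.

Two preparations are used, each with the productive line as a control and at least three biological replicates. First, anthers are sectioned before, during and after the normal period of opening and stained with toluidine blue. The oldest show whether the stomium splits, while the series reveals pollen that forms and is later lost. Second, whole anthers are treated with Alexander stain, which leaves aborted grains green and filled grains purple.

Collapsed, green grains in an open anther signify abortion. An anther that remains closed signifies failed dehiscence, with abortion as well if its grains have collapsed. The laboratory should name the cause from these two preparations and reserve claims about lignin quantity for chemical analysis.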